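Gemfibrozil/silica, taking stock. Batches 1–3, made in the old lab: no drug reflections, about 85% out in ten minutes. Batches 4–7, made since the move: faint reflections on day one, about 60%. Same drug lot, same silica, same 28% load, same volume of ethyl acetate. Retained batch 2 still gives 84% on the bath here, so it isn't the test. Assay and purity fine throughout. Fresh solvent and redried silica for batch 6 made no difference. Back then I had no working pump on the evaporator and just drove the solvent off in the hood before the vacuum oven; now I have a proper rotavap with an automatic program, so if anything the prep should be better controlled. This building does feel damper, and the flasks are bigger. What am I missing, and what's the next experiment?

My best bet is that the better evaporator is the problem, because it runs colder. If you drove the solvent off with heat and no pump, the slurry was probably near ethyl acetate's boiling point, 77 °C. Hot solvent should keep the drug dissolved while it enters the pores. The automatic program uses vacuum, which lowers the boiling temperature whatever the bath reads, so gemfibrozil can saturate early and crystallize outside. The bigger flasks would add to that by spreading solution over bare glass. Check your old notes for the temperature, since this still needs confirming for gemfibrozil.

Next, split one slurry three ways, using the same drug load, and record the actual slurry and oven temperatures:

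1. Dry one portion in the hood in the old flask size, copying the original method, including any heating. If only this restores release, look at evaporation rate and flask size.
2. Run the second through the current program in the big flask as the failing control, keeping any wall deposit separate for analysis.
3. Put the third on the rotavap in the big flask at about 50 rpm, vented and with the pump off, and boil at 77 °C until no liquid is visible. Only then apply vacuum. If it works, you have a controlled method to keep.

Give all three the same oven cycle, then check assay, purity, diffraction, DSC and ten-minute release on day one. Take a diffraction sample before the oven too. A sharp melt near 60 °C would indicate external crystals.

If all three fail, the oven is my next suspect. Gemfibrozil melts so low that a warm oven in the old lab, like hot evaporation itself, could have melted external drug into the pores without your noticing. Test that by heating some of batch 7 in a closed vial at 70 °C for an hour. Recovery would also give you a rescue step, provided you recheck assay for losses.

Humidity comes last, although redrying the silica didn't exclude uptake during handling. Splitting fresh product between a desiccator and the open bench will check it.

If results stay marginal even with hot evaporation, 28% is probably too close to the limit, so drop to 22 to 25% or load portionwise by incipient wetness.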